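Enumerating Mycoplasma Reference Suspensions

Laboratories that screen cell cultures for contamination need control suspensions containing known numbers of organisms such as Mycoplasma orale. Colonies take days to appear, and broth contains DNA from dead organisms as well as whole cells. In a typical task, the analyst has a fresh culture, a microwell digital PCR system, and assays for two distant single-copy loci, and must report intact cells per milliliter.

Distribute the organisms among the wells in culture medium, add the PCR reagents afterward, and finish with oil. A cell is recognized by the presence of both loci in one well, whereas fragmented DNA usually supplies only one. Mycoplasmas have no wall, and detergents in some master mixes may disrupt them. If this happens in a conventional premix, their fragments disperse and resemble background DNA. Adding cells at the last moment only makes the exposure briefer. Once a cell is confined, its rupture no longer separates the loci.

Begin by selecting a chip that retains its contents during a second addition, such as a suction-loaded array of dead-end wells. Chips that fill in one pass may leave no room or suffer washout. If two additions prove impossible, change chips or validate rapid premixing over a series of holding times.

For 2,000 wells with a combined capacity of 12 µL, prepare 8 µL of reagent solution that includes 5 µL of 2x master mix. Separately, dilute the culture in fresh medium shown not to inhibit PCR. Introduce 2.5 µL, containing around 250 cells, and only then introduce the reagents. Seal at once, heat for 10 minutes at 95°C, and continue cycling.

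Record the proportions of wells negative for each locus, qA and qB, and for both, q0. Mean cell occupancy, corrected for chance pairing, is ln[q0/(qA × qB)]. Multiply by the number of wells and the dilution factor, and divide by the milliliters of suspension in those wells.

Support for this procedure comes from cultured gonococci, and its margin over very quick premixing is unknown. Validate it for mycoplasmas against plated dilutions, with a premixed sample in parallel. Also assay cell-free supernatant, remembering that mycoplasmas require harder centrifugation than most bacteria. It should yield few double positives and roughly the suspension's number of singles. Surplus singles in the suspension point to lysis during handling, while doubles in the supernatant suggest residual cells or long DNA fragments.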